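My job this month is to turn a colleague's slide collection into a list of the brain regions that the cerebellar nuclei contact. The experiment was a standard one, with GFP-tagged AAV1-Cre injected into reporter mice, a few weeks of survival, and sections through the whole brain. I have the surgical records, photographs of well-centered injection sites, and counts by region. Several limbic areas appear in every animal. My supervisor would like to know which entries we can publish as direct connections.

What does a labeled cell actually tell me? It tells me that some Cre arrived. Its brightness says nothing about the source, and agreement among animals could just mean that the same surgery makes the same mistake.

So where else could the virus have gone? Liquid tracks along fiber bundles, and the big one here is the superior cerebellar peduncle, with parabrachial neurons packed around it. If they took up virus, their limbic targets would be on my list however good the site photographs look. That makes the pons my priority.

1. I'll trace the peduncle forward and search all of the ipsilateral parabrachial nucleus, including the external lateral portion, then the vestibular, cochlear, and uninjected cerebellar nuclei.

2. Since the cerebellum also innervates parabrachial cells, I'll judge them by nuclear GFP under fixed imaging settings. Resembling the weak ventrolateral thalamic signal suggests synaptic transfer. Resembling the injection core suggests infection, though this is only approximate.

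3. I'll look downstream for somata in reuniens, heavy fibers in the ipsilateral central and basomedial amygdala, and perhaps suprachiasmatic somata.

4. I'll set aside brains with considerable parabrachial infection or strongly labeled parabrachial pathways. Slight infection goes in my spreadsheet, beside volume, to be compared against each odd target.

5. I'll check every entry against classical tracing. Anything with parabrachial input and no established input from the injected nucleus gets marked "unresolved, possible leakage" until something independent, such as a retrograde tracer, confirms it.

6. I'll flag isolated cortical and striatal cells as possible second-order spread, and area postrema as possibly blood-borne.

7. For any repeat surgery, I'll request less volume, placed dorsally, and accept incomplete coverage.

I shouldn't overstate this. The route is an inference from sparse observations, and nobody has validated a rejection threshold or safe dose. Leakage would not prove a projection absent, and familiar targets like the red nucleus can be published regardless.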